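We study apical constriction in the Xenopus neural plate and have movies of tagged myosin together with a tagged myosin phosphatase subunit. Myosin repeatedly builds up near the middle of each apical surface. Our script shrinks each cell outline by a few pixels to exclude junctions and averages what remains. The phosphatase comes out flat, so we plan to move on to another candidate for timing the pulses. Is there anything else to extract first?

Measure locally before dropping it. If phosphatase moves toward myosin within the apical plane, your broad mask cancels the gain against the surrounding loss. This happens basally in fly follicle cells, but needs testing in frogs.

Register each cell, average myosin over time, and anchor a small box inside its brightest medial patch. Plot bleach-corrected phosphatase from that box beside the whole-cell mean. A pulsing box with a steady total suggests redistribution, especially if the surroundings dim simultaneously. Run an inert fluorophore through the same analysis to check for constriction artifacts.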